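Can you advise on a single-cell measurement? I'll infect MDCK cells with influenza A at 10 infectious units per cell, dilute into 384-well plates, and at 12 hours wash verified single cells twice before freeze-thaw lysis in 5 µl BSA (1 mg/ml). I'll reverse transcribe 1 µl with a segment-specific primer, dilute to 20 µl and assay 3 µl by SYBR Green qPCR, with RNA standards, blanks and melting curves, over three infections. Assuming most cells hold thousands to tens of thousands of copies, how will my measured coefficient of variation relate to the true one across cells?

Each qPCR receives 1/5 × 3/20, or 3%, of a cell, so the question is whether such a small sample adds much noise. Cells with 3,000 to 30,000 copies contribute about 90 to 900 templates. Even at 50% reverse transcription efficiency, Poisson sampling gives a coefficient of variation (CV) of only about 15% to 5%. Allowing roughly 15–20% for pipetting, reverse transcription and PCR scatter brings the technical CV to around 15–25%. A constant fractional loss does not otherwise affect the CV.

Independent errors add approximately as squares. Cells spread over a tenfold range or more might have a true CV of roughly 80%, and adding 25% technical noise raises that to only about 84%. Noise would dominate only if cells were nearly uniform or held a few hundred copies or fewer.

Your measured CV should therefore be close to the true one, overestimating it by a few percentage points.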